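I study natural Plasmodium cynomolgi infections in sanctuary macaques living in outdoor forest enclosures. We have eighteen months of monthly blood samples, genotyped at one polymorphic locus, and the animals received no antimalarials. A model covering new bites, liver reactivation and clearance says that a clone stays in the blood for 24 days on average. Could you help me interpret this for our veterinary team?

Tell them that 24 days is probably the low end and carriage could last much longer. Like vivax, cynomolgi relapses, so one persistent clone resembles successive reactivations sharing an allele. Vivax models of this kind favor the fragmented reading, shortening both carriage and the wait until relapse.

That evidence comes from vivax simulations, so test your own case. Simulate monthly sampling with true means of 24, 50, 100 and 150 days, varying detection and reactivation rates. Refit without changing priors. Any mean that comes back near 24 remains a candidate.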